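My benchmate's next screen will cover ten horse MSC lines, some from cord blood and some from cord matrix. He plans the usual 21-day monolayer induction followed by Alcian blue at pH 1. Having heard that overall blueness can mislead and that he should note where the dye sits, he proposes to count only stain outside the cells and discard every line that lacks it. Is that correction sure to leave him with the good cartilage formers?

No. Counting only extracellular stain is an untried screen, and he should not discard lines on it. The problem he is addressing is real: equine cord matrix and cord blood monolayers look comparably blue, with intracellular and extracellular stain respectively, and only cord blood cells build abundant cartilage matrix in 3D. Overall color may flatter poor lines by adding stained cells to deposited matrix. But intracellular blue could instead be a cord matrix trait unrelated to capacity, in which case his rule could misclassify lines. Culture in 3D works under either explanation.

He should first inspect coded induced and uninduced wells at 20× with phase contrast and write down where the stain lies.

Next, he should seed each line at 500,000 cells in 20 µl per 5 × 2 mm type I/III collagen sponge and allow 1 hour at 37 °C. The sponges then need 28 days at 21% oxygen in incomplete chondrogenic medium containing 50 ng/ml BMP-2 and 10 ng/ml TGF-β1, with parallel sponges given no growth factors.

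At harvest, he should assess safranin O staining, type II collagen protein, and Col2a1, Acan and Sox9 mRNA. Type I collagen and alizarin red will reveal fibrous matrix and mineralization. He can expect the sources to separate clearly in favor of cord blood.

To learn whether his shortcut has a future, he can include similarly blue lines that differ in stain location but share one tissue source, should his panel contain them. Holding the source constant stops location from merely standing in for tissue of origin. If only the extracellular stainers build matrix, scoring location before intensity and counting only extracellular stain becomes the first screen to try next time.

For this round, he should keep all ten lines until the sponges are read, then retain those with abundant safranin O staining and type II collagen.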